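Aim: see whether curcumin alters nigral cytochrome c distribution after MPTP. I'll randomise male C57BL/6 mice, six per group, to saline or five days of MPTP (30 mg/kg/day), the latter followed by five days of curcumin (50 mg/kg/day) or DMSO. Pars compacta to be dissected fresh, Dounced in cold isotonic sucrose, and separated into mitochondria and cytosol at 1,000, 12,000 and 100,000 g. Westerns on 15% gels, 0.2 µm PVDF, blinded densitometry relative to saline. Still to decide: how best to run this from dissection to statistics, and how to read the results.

My first thought is that mitochondria carried into the cytosol could mimic release. But 12,000 g removes intact organelles and 100,000 g removes membrane fragments, so little should remain. Douncing can also free soluble cytochrome c, and that background would not fully cancel if injured mitochondria break more easily. Gentle isotonic homogenisation should keep it modest, and I can check it by blotting the cytosol for a soluble matrix protein such as citrate synthase, alongside membrane-bound COX IV.

I also wonder whether saline tissue is a fair reference, since lesioned tissue has fewer dopaminergic neurons and more reactive glia, and only the lesioned mice receive DMSO. That complicates the comparison with saline, but the curcumin and DMSO groups share both toxin and solvent. Dividing both by the same saline mean leaves their ratio intact, although I couldn't assign any change to dopaminergic neurons specifically.

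I would therefore go ahead, killing mice at a fixed interval after the last dose in batches containing every group. I'd combine both nigrae from each mouse, homogenise immediately in a small volume with protease inhibitors and a fixed number of strokes, and freeze nothing before fractionation. I'd wash the 12,000 g pellet as mitochondria and keep the 100,000 g supernatant as cytosol. After confirming yield and linear detection on spare tissue, I'd load equal protein with every group on each gel, normalising cytosol to total protein and mitochondria to COX IV. With the mouse as the unit, I'd analyse log values by ANOVA, blocking on batch, with curcumin versus DMSO as the primary contrast.

Higher cytosolic cytochrome c in MPTP plus DMSO than in saline, with clean markers, would indicate release, even if the large mitochondrial pool barely falls. A reduction with curcumin would indicate less redistribution at that time. If MPTP produces no rise, I couldn't judge protection.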